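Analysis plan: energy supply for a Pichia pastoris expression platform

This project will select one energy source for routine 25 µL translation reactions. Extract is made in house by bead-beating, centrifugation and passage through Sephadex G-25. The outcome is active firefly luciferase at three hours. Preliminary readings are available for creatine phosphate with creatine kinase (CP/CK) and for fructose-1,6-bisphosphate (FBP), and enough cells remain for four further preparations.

A ranking of energy sources applies only to the lysate preparation in which it was measured. Gel filtration probably strips out small molecules needed for glycolysis, handicapping FBP while sparing the self-contained CP/CK system. In unfiltered Pichia extract, FBP may instead lead about twofold. Because that estimate is weakly established, we will test it directly.

1. Every new preparation will be split after centrifugation, and one portion will bypass the column. Adding NAD and phosphate to filtered extract will not replace this arm, since it appears insufficient.

2. Both portions will receive each source at 20 mM with 35% lysate. After subtracting no-template signals, we will calculate FBP yield divided by CP/CK yield for each portion.

3. NAD, cyclic AMP and phosphate will be tested factorially in crude extract and retained only if beneficial, as NAD can reduce output.

4. Each source will be optimised with magnesium, potassium, buffer and nucleotides in its own central composite design, including squared and pairwise terms. We will check lack of fit and predicted R².

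5. Crude extract with FBP will be adopted if it matches or exceeds the best CP/CK combination in independent preparations.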